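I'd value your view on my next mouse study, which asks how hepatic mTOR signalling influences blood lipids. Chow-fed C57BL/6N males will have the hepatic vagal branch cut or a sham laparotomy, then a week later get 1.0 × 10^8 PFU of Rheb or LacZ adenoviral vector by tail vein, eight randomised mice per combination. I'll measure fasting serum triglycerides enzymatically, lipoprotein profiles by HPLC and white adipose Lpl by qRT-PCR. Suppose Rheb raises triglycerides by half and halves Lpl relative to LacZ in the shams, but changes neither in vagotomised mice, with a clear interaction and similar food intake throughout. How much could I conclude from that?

Consider first what the vector encounters. It enters the blood a week after surgery, when the acute inflammation has largely settled, and reaches the liver sinusoids within minutes. Uptake depends on blood delivery, fenestrations, Kupffer cell clearance and hepatocyte binding, none of which requires an intact vagus. Vagotomy might shift these slightly, but abolishing both responses would take a large loss of Rheb expression, which is unlikely with the hepatic vessels intact. A liver blot for Rheb and phospho-S6 from the same mice would document an equal stimulus.

The mouse, meanwhile, has lost a nerve branch that also supplies parts of the pylorus and duodenum, so it could conceivably eat differently or enter the fast in a different nutritional state. Adipose Lpl is sensitive to that. However, the main gastric branches remain, intake is similar, and the vagotomised LacZ mice go through the same experience. Surgery would have to shift baseline triglycerides and Lpl enough to leave no room for Rheb to act, which is unlikely and would be obvious on comparing your two LacZ groups.

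You could reasonably conclude that hepatic Rheb overexpression raises fasting triglycerides and lowers white adipose Lpl mRNA through a mechanism requiring an intact hepatic vagal branch. That supports a neural relay from liver to fat under these conditions. Because the cut removes both sensory and motor fibres, it doesn't establish the direction of signalling, for which you'd need selective deafferentation. Reduced adipose clearance is a plausible explanation for the triglyceride rise, but even a larger VLDL peak on HPLC wouldn't distinguish it from increased secretion. To claim that further link, measure adipose LPL activity, triglyceride clearance and hepatic secretion. For the question of vagal dependence, your design is sound.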